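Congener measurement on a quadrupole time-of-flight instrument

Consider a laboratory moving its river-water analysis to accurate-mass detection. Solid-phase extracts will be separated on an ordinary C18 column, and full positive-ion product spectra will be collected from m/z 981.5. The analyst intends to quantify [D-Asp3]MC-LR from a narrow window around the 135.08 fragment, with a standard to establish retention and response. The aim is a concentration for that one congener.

Accurate mass cannot distinguish identical fragments from isomeric precursors. The dmAdda variants, which lack an Adda backbone methyl, give the same 981.5 and 135.08 ions as [D-Asp3]MC-LR and are counted with it when they coelute. This happens in engineered E. coli extract on polar-embedded C18. Their usual levels in water and their overlap on ordinary C18 are not established, so each laboratory must look.

Compare spectra from real extracts with those of the standard. Identify the analyte by 539.3, 375.2 and 599.4, then plot 553.3, 361.2 and 585.3 across its peak. A joint rise beyond anything in the standard reveals the variants. At high resolution, 121.1011 also flags them, even when the analyte's own 135.1168 is present.

For separate measurement, first try 539.3 with 375.2 as qualifier. These identifying ions are weak at low levels, and their quantitative performance and limits require validation. Confirm with a standard that [Dha7]MC-LR, another source of 539.3, is resolved.

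If the variant ions are absent at adequate sensitivity, keep the planned method. If they appear, report summed isomers until the selective measurement is validated.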